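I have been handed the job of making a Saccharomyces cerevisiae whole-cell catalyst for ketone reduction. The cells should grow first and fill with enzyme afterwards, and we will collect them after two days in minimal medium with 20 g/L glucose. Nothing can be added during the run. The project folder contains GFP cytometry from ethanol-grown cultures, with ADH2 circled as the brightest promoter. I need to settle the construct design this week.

What I need is expression after glucose exhaustion, and the folder only tells me about growth on ethanol. Those are different physiological states. ADH2 can come out around thirtyfold lower after the diauxic shift in minimal medium. The cause is unsettled, though a promoter that starts late may find little protein synthesis available.

I will therefore lead with SSA1, which rises through the shift and peaks near 48 hours. HXT7 peaks near 24 hours and would lead if we shortened the run. ADH2 stays as a comparator. The case for SSA1 rests on scant reporter evidence, so I need my own time course.

First, I will put each promoter ahead of GFP with the same terminator and integrate it at the same locus, so that copy number cannot decide the ranking. I also need a TEF1 benchmark and a strain without GFP.

Next, I will grow them in our production medium buffered with 100 mM MES. I will sample during early growth, about every four hours around the shift, and on to harvest. Glucose and ethanol assays will tell me where the shift actually falls.

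Each sample goes straight to the cytometer for 5,000 to 10,000 cells. From mean fluorescence, forward scatter and side scatter, I will calculate N = FL / sqrt(FSC × SSC) to correct for size and complexity. The percentage above autofluorescence is 100 × (N / Nref − 1), where Nref belongs to the GFP-free strain grown in parallel.

I want low early expression together with high absolute expression during production. SSA1 responds to stress, so I must check for leakiness in the enzyme-producing strain. Stable GFP accumulates, so a late peak will not prove continuing transcription.

Finally, I will put the enzyme behind the best two promoters and compare growth and catalytic activity. Healthy growth alone could just mean that the cells make almost no enzyme.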